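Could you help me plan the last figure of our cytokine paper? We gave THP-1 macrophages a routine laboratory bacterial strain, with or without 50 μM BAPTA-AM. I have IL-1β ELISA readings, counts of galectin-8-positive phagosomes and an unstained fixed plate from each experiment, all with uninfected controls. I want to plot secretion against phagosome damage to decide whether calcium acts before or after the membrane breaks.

A quick plot could wrongly place calcium before rupture. Galectin-8 can need escaping Ca²⁺ to reach damaged phagosomes, so chelation can remove its signal even while damage worsens.

Rebuild the damage axis first. Stain the spare plates for galectin-3, which is still recruited under BAPTA-AM, and count its compartments regardless of galectin-8. For each treatment and experiment, plot IL-1β against infected minus uninfected mean counts per cell. Give galectin-8 its own recruitment panel.

Lower secretion with undiminished galectin-3 argues against reduced extensive rupture as the explanation. Small lesions could still differ, so test those by preloaded dextran release.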